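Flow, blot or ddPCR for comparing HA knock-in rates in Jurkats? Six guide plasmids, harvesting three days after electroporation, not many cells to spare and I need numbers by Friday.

Use flow, which gives you the percentage of tagged cells on harvest day from roughly 100,000 cells per sample. Check your plasmid maps first, though. Some Cas9 constructs carry HA, and at day three you would be measuring transfection. A donor that can express HA by itself causes similar trouble.

Stain live if the tag is extracellular. Otherwise, use a fixable viability dye, fix in 4% formaldehyde for 15 minutes, permeabilise with 0.1% Triton for 10 minutes and stain with a bright conjugated anti-HA for 30 to 60 minutes. A V-bottom plate limits losses. Collect at least 20,000 live singlets, setting gates with donor-only and Cas9 plus guide without donor controls. If the plasmids have a fluorescent marker, compare rates within that gate so that delivery doesn't decide your ranking.

Choose ddPCR if Cas9 is HA-tagged or your protein is too scarce to stain, provided you can get the assay in time. Use 50 to 100 ng of DNA per well, one primer outside the homology arm to exclude free donor, and a reference amplicon nearby. It reports alleles rather than cells. Skip the blot, which needs more cells and gives no rate.

Freeze about 50,000 cells per sample as a DNA backup and keep the remainder growing. Day three is fine for ranking guides, but recheck the best two after a week.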